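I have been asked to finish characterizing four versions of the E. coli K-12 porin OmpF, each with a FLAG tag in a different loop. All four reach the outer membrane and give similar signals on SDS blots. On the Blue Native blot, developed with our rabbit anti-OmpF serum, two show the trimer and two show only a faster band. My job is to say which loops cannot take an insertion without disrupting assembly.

Ordinarily I would score each missing trimer as failed assembly, but that confuses antibody binding with presence. Even a polyclonal can recognize a small species while missing the tagged trimer, and denatured samples cannot exclude that. I will blot one extract twice, for OmpF and for FLAG, alongside untagged wild type and a working tagged variant. A specific trimer band on either means some assembles. Since anti-FLAG could miss it too, I also need bilayer recordings and cellular uptake measurements. I will call assembly or stability impaired only where both probes show just smaller forms and function changes to match.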